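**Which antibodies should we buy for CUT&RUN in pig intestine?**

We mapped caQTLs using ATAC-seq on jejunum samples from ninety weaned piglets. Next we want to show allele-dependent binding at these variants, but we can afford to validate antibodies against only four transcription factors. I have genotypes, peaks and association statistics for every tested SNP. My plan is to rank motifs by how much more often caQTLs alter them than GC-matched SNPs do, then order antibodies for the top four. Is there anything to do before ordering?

**Accepted answer**

Peaks from whole jejunum are a mixture of regions open in enterocytes, goblet cells, lymphocytes and other cells, and a factor confined to one of these acts in only a few peaks. Your ranking dilutes its signal with unrelated caQTLs and nonfunctional motif matches. GC matching does not fix that, so your order would favor broadly active factors. Build the shortlist this way.

1. Get single-cell ATAC data from piglet jejunum at the same stage. Other animals will do, since you only need regions.
2. Define a region set per cell type or state. Topic modeling suits the crypt-to-villus continuum. Threshold each topic's region probabilities, confirm that the regions are open in the expected cells, drop batch topics, and keep broadly open regions as separate sets.
3. For each set, take the caQTLs inside it and the tested, non-associated SNPs **inside that same set**. This matters most, because outside controls make a cell type's usual motifs look like genetic effects.
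4. Calculate delta as the motif score of the more accessible allele minus that of the less accessible allele. Start with |delta| > 2 as altered, and try nearby cutoffs because scales differ.
5. Run Fisher's exact test on caQTL/control by altered/unaltered. Correct across all motif and set combinations, and group redundant motifs. Avoid heavy count filters, since a real hit may involve only a few dozen caQTLs.
6. Sum each motif's deltas over the set's caQTLs. Positive totals suggest opening, and negative totals suggest closing.
7. Run your pooled test as well for broad factors.

Expect modest p-values for cell-type-specific hits. The approach has had little benchmarking, so before spending money, gather all caQTLs altering each shortlisted motif and confirm that their regions are preferentially open where the candidate is expressed. Related proteins share motifs, so your CUT&RUN still has to establish which one binds.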